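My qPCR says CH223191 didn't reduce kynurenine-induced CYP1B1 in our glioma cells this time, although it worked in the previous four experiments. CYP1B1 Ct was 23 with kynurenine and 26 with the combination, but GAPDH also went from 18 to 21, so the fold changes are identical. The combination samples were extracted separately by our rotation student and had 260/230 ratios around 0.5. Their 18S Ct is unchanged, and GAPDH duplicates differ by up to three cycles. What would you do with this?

I'd treat this run as inconclusive. Normalising to 18S gives an eightfold reduction, so the inhibitor may well have worked, but contamination could have delayed CYP1B1 too.

1. Guanidine or phenol carryover is likeliest, given the 260/230. Ethanol precipitate the RNA, wash twice with 75% ethanol, and repeat the reverse transcription alongside the kynurenine samples.
2. Pipetting or evaporation could explain the GAPDH scatter. Rerun existing cDNA in triplicate, neat and diluted 1:10. Tight replicates implicate the original plate, while a shift well below 3.3 cycles indicates PCR inhibition.
3. Degradation can spare the 18S signal, so check RNA integrity and use fresh cells if it's poor.

Add a second reference such as TBP, and next time extract all conditions together. Your four earlier experiments still stand.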